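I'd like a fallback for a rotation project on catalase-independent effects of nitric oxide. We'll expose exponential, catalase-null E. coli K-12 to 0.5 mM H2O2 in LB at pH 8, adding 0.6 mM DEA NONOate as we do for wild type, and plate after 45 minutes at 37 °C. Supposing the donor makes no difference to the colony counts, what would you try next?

I'd look at the concentration you're keeping after removing the reason for it. With an agent that acts in several ways, more needn't mean stronger. One action can level off early while a counteracting one grows, and this may go unnoticed until the main target is gone.

Wild type needs 0.6 mM donor to inhibit nearly all its catalase. The other route to killing, in which stalled respiration supplies reduced iron to react with peroxide, is saturated far below that. In your mutant the excess mainly protects, for reasons that may involve iron binding. Unchanged counts would probably be a false negative, and pushing both doses up could even make the donor improve survival.

Cut the donor tenfold, to 0.06 mM, and keep H2O2 at 0.5 mM. Don't be put off if that dose is unimpressive in wild type. Have your student follow with 0, 0.06, 0.15 and 0.6 mM donor across 0, 0.25, 0.5 and 0.75 mM H2O2. If low doses sensitize, check the route by deleting the flavin reductase gene, fre, in the mutant, which should nearly abolish the effect.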